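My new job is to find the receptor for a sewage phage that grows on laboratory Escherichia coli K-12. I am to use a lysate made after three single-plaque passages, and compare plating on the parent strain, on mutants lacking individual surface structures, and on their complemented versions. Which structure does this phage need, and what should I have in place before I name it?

I need to know whose receptor I am testing. Triple purification can leave two unrelated phages in a Paenibacillus soil myovirus stock, which gives me reason to check this coliphage. I will sequence my assay lysate deeply, assemble every read de novo, and examine all well-covered contigs. A second genome or mixed bases would mean trying to separate the members, then verifying and retesting them. With one clean genome, I will still identify sparse plaques on mutants by PCR. Until then, my plating results go under the lysate's number.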